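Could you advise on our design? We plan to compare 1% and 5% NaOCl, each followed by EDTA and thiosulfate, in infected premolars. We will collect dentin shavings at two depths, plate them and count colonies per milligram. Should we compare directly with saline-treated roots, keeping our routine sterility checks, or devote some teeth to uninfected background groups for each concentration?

Eroded dentin presents plenty of surface, and surfaces can hold molecules that are later misread as signal, much as peptide left in a chromatograph turns up in the following run. In live/dead microscopy, NaOCl-treated dentin can stain red without bacteria and exaggerate killing, probably by retaining dye. That is why imaging studies should omit NaOCl from preparation and include treated, uninfected roots.

The error requires a readout based on dye, however, and yours is growth. Damaged matrix cannot form a colony, so the extra groups would have no background to measure. Take your first option: neutralise and plate as planned, and compare log counts with the saline group at each depth.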